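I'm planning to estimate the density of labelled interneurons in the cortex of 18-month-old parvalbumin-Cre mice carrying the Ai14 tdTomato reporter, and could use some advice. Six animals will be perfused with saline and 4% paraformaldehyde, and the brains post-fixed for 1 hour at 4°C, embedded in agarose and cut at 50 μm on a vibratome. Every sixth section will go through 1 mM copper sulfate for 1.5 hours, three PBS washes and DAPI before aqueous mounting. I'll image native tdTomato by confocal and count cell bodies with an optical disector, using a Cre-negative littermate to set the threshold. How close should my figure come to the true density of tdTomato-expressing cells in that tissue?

The count depends on whether each labelled soma stays above threshold. Copper can quench red fluorescent proteins, and a millilitre of 1 mM solution supplies a micromole, far more than the tdTomato in a section. It also crosses 50 μm within minutes, so some dimming during 90 minutes is plausible. However, the washes remove free copper, and Ai14 expression is strong and essentially all-or-none. If somata start at roughly 30–100 times background, even an 80% loss leaves them at 6–20 times. Losing many cells would require persistent quenching of around 90–95% or more, which is unlikely after washing. An adjacent untreated section would confirm the margin, and there is no antibody step to be impaired.

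Residual lipofuscin could push the count upwards at 18 months. Its granules, though, are roughly 1–3 μm across, whereas tdTomato fills a 10–20 μm soma, including the nucleus. Morphology and an identically treated Cre-negative littermate should exclude nearly all of it.

Section geometry matters more directly, since collapse from 50 to 45 μm would inflate uncorrected density by about 11%. Aqueous mounting limits this and leaves room for a disector about 30 μm high with guard zones.

The figure should therefore come close to the true density of tdTomato-expressing cells in the fixed tissue, roughly within 10–15% with a few hundred cells counted per animal and correction for measured thickness. The cells may be dimmer after copper, but substantial undercounting is not expected.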